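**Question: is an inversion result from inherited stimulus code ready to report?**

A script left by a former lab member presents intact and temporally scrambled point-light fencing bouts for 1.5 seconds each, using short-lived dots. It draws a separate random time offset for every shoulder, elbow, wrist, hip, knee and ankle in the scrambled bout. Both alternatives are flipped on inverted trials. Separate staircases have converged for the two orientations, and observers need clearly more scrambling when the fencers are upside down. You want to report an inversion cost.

**Answer.** Yes, analyze and report it in the usual way.

The scrambling scheme causes trouble when it moves each arm or leg in time as one piece. The limbs then remain intact, the foil probably still looks human, and upright and inverted thresholds come out about equal even in observers who perceive biological motion. Your script gives every joint its own offset, so a wrist is already out of step with its elbow and shoulder. That problem does not apply, and the stimuli need no rebuilding.

1. Fit each observer's accuracy against scrambling strength, separately for the two orientations.
2. Read off the 75 percent correct thresholds.
3. Divide the inverted threshold by the upright threshold for each observer.
4. Average the log ratios, compute a confidence interval, and convert back to a ratio.

An interval lying above one supports an inversion cost, which you can interpret as evidence of biological motion processing. State in your methods that offsets were drawn per joint, so that others can reproduce the display.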